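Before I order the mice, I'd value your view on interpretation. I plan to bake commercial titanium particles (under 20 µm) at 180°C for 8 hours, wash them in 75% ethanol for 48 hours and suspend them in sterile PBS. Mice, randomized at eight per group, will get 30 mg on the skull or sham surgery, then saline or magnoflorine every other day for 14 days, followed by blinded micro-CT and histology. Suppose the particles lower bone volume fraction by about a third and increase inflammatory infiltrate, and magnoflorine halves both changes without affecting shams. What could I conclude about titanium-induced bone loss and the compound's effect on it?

My first thought is whether the inflammation could come from endotoxin, which sticks to titanium and amplifies the response to particles. Ethanol alone wouldn't reassure me, but eight hours of dry heat at 180°C exceeds the usual depyrogenation treatment at that temperature and should reduce it by orders of magnitude. To explain a one-third loss of bone, a substantial active dose would have to survive or be reintroduced afterwards. With endotoxin-free ethanol, PBS and vessels, I think that is unlikely, and 30 mg of phagocytosable particles is an ample stimulus in itself.

I also wonder about metal artifacts in the micro-CT, since shams carry no titanium. Residual particles can distort segmentation at the bone surface, so I would gently clear them before scanning and check erosion in the sections. Still, artifacts couldn't produce an inflammatory infiltrate, and both particle groups receive the same load, so they are a poor explanation for matching improvements in bone and inflammation.

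I would therefore go ahead and order the mice. With those results, I would conclude that the titanium particles cause local inflammation and calvarial bone loss, and that magnoflorine prevents about half of each, leaving bone volume fraction roughly a sixth below sham instead of a third. Unchanged shams would favor protection against the particle response over a general gain in bone. I couldn't yet say whether the compound acts directly on osteoclasts or through reduced inflammation, or whether it reverses established osteolysis around an implant.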